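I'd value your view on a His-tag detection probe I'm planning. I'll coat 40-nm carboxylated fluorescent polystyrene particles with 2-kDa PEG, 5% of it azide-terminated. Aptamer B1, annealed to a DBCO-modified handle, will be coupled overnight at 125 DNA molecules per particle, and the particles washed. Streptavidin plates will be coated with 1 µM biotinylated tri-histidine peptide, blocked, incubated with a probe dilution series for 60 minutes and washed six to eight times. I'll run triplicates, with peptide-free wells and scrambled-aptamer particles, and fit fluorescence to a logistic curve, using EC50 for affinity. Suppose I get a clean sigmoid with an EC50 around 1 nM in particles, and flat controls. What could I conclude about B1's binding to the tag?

Let's start with what the reader sees: fluorescence from particles that survive six to eight washes. If B1 did not recognize the peptide at all, we would expect either no signal or sticking that also appeared in a control. Flat peptide-free wells argue against binding to streptavidin or blocker, and flat scrambled particles argue against generic DNA or particle adhesion. So the recognition looks real.

Now let's draw one particle. A 40-nm sphere has about 5,000 square nanometers of surface, so up to 125 aptamers sit roughly 6 to 8 nm apart. Opposite them, 1 µM peptide should saturate the streptavidin, placing targets a few nanometers apart. With flexible linkers, several aptamers, perhaps ten, can reach the plate together. Even at a third of that coupling yield, we would expect multiple contacts.

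When one aptamer lets go, its neighbors hold the particle in place and it rebinds. That can strengthen apparent binding by orders of magnitude, and the washes select for exactly these particles. So if B1 alone bound only at micromolar concentrations, we could still see this clean nanomolar sigmoid with flat controls. PEG might obstruct some aptamers, but we cannot assume that cancels the gain. Multiplying by 125 to get 125 nM does not recover a Kd either, particularly since the midpoint also reflects particle delivery in 60 minutes and crowding on the plate.

We can conclude that B1 particles bind densely immobilized tri-histidine in a sequence-dependent way, with an EC50 of about 1 nM in this assay. That is multivalent avidity, and a single B1 probably binds much more weakly, so the probe may perform far worse on sparse tags. To get the affinity, we would titrate free B1 with its handle against a monomeric His-tagged protein in solution. Diluting the plate's peptide with free biotin would show how strongly detection depends on tag density.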